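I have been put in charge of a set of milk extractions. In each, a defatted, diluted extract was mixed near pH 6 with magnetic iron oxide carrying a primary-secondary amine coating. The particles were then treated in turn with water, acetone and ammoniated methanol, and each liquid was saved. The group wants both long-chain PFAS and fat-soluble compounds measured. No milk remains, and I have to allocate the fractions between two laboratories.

I should send the acetone fraction to the PFAS laboratory, in polypropylene containers free of PTFE liners. These particles release long-chain PFAS into acetone in about half a minute, with no base needed. Experience with weak anion-exchange cartridges would point me to the ammoniated methanol, but here that probably holds just what the acetone missed and could read falsely negative.

The fat-soluble compounds are probably in the acetone as well. I will ask both laboratories how much they need, then divide it and record the proportions. If there is too little, we must choose a priority, and I will try the other fractions on controls before paying to analyse them.

I am inferring this distribution from limited evidence on one laboratory's particles. Before anything leaves, I will process blanks and bought milk, both spiked and unspiked, and measure each fraction. Labelled standards will go in after elution so that they cannot disguise losses. Calculating 100 × (found − unspiked) / added, with the aliquot accounted for, will show me where the PFAS went.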